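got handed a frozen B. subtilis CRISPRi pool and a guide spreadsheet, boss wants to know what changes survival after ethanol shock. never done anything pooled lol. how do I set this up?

You'll grow the pool, shock part of it, and sequence the guides to see which become rarer or commoner among survivors. First get the inducer (often xylose), antibiotics and guide PCR primers from whoever made it, and check the spreadsheet for non-targeting controls.

- Pilot the kill. Try 8, 12 and 16% ethanol for 30 to 60 minutes on induced cells, and choose conditions giving 10 to 50% survival by colony counts.
- Thaw a whole aliquot, save a starting sample and freeze spares. Keep at least 1,000 live cells per guide throughout, including after the shock.
- Grow three separate cultures with inducer (typically 1% xylose) for about four doublings, to OD600 0.3 to 0.5. Stay in exponential phase, since spores survive ethanol regardless.
- Split each into ethanol and mock treatments. Wash, then regrow both without inducer for the same number of doublings, around six to eight, to dilute DNA from dead cells.
- Extract genomic DNA, amplify the guides with minimal cycles, and get about 500 reads per guide per sample.
- Compare ethanol with mock in MAGeCK. Depleted guides mark genes that help survival, and enriched ones mark protective knockdowns.

Sequence the starting pool first if you can, to catch missing guides, and retest your best hits as individual strains.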